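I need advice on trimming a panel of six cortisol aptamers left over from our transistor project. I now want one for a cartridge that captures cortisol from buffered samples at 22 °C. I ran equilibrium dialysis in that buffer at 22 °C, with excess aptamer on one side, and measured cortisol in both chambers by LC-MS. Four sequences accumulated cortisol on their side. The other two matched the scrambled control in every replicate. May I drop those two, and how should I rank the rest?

You may drop them once the routine dialysis checks pass. A flat result can mislead when it comes from an aptamer transistor, which detects a neutral molecule through a change in the DNA's shape. There, temperature can remove or flip the signal even though the target is bound, and candidates deserve testing over a temperature range. Your numbers come from measuring cortisol itself. An aptamer that bound without moving at all would still accumulate it, and you tested under the cartridge's working conditions. A temperature series would not change this decision.

1. Confirm equilibrium. In a cell without DNA, cortisol added to one chamber should reach equal concentrations on both sides within your incubation time.
2. Check recovery. The two chambers together should account for nearly all the cortisol added, and your sample preparation must release bound cortisol before LC-MS.
3. Check that the membrane retained the DNA, for example with a nucleic acid stain on the opposite chamber. Leakage would make a binder look inactive.
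4. Take the DNA-free chamber's concentration as free cortisol, F. Subtract it from the total in the aptamer chamber to obtain bound cortisol, B.
5. Set aside the two sequences whose B is indistinguishable from the scrambled control. Record that they showed no detectable binding at these concentrations and conditions.
6. For the remaining four, repeat the dialysis in triplicate over about eight cortisol concentrations, extending from weak occupancy to near saturation. Fit B = Bmax·F/(Kd + F), where Bmax is the binding capacity and Kd is the dissociation constant.
7. Favor a low Kd and a high Bmax per mole of DNA. Immobilize the best two and measure capture and elution on the actual resin, since attachment can hinder binding.

Choose whichever gives the better recovery at the cortisol levels you expect in your samples.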